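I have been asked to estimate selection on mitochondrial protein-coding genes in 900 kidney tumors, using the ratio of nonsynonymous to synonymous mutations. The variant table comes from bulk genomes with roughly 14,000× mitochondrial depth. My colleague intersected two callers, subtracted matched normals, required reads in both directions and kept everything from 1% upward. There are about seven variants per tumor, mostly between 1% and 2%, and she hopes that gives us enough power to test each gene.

Tables like this arise when callers pick out small fractions of mismatching reads from thousands of mitochondrial copies. Real heteroplasmy produces such reads, but so does systematic error, which depth does not average away. Both callers see the same reads, artifacts can occur on both strands, and an error at 1.2% in the tumor and 0.8% in the normal looks somatic.

With so many calls just above the cutoff, I could be overcounting severalfold. Artifacts have never experienced selection, so they would distort my ratio. I need to settle the threshold first.

I will build a reference set from calls made by both callers, above 5% in the tumor and below 1% in the normal, with at least two supporting reads per strand. I will exclude the error-prone positions 513–525 and 3105–3109.

Next I will plot its spectrum by strand and trinucleotide context, expecting mainly C>T on the heavy strand and T>C on the light strand. The control region gets its own plot because the bias reverses there.

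The deciding step is to repeat those plots at 1–2%, 2–3% and 3–5%, watching for fading strand bias and more transversions, especially T>G. An oxidative C>A check alone would miss that.

If T>G makes up a fraction p of a bin and r of the reference, the artifact share is at least about (p − r)/(1 − r), assuming real mutations share one spectrum at every heteroplasmy.

I will keep 5% unless every added bin resembles the reference, then check burden and recurrent sites against independent kidney cohorts. The evidence for this default is limited, and our workflow might support going lower.

Only then will I estimate selection. I will list abnormal bins as unresolved, without extrapolating from them or claiming that low-level mutations are rare. If we need them, we should validate a subset with independent, error-corrected libraries.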